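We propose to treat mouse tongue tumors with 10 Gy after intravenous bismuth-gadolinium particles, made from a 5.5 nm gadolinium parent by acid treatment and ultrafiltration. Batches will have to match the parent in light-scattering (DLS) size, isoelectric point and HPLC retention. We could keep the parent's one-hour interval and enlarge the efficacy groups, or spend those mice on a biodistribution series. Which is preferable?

Review: This proposal modifies a material that only just fits through its exit route. With so little margin, slight growth can greatly delay removal. Here the exit is renal filtration, limited to roughly 6–8 nm, and processing probably strips out the smallest particles. At one hour the derivative may still fill the vessels of the mouth, so a useful agent could be abandoned for mucosal damage caused by early irradiation.

Fund the biodistribution series. The batch criteria do not demonstrate unchanged pharmacokinetics, and a 1–2 nm increase can escape DLS, so size both particles by Taylor dispersion analysis. Then follow both at the treatment dose at 1, 4 and 24 hours and 7 days, with at least three mice per point. Select a time when blood and oral mucosa have largely cleared and tumor metal is still high.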